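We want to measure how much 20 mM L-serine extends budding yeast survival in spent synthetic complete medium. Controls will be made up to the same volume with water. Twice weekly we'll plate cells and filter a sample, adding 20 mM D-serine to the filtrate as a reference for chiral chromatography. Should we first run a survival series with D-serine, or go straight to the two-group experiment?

Your mirror-image reference caught my eye. When a compound presumed inactive sets the baseline and mimics the treatment, part of the real effect disappears in the comparison. D-serine can do this in ageing yeast: at 10–30 mM it prolongs survival, despite being unable to replace L-serine nutritionally, and so makes L-serine look less effective.

For that to happen, it must reach the cells whose survival defines the baseline. Yours enters only filtered samples, after they have left the flask. Your control cells live in ordinary medium, so a D-serine survival series would test an exposure that none of your cultures gets.

Go straight ahead. Run both groups in at least triplicate, and report the difference in mean lifespan, with its confidence interval, as L-serine's total benefit.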